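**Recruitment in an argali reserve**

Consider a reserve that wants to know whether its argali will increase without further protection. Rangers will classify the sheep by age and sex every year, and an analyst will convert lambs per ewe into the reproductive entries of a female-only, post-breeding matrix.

First compare yearling counts with the expected survivors of earlier lambs. Desert bighorn surveys often record hardly any, probably because yearlings get counted as ewes, diluting the ratio. Argali records need their own check. The correction sets R = lambs / (ewes + all yearlings), with R for adult females and 2R for yearling females, both halved for daughters. It restores the lamb total given equally represented yearling sexes and matching yearling shares in model and survey, though superior prediction remains unproven. Use it if yearlings are consistently too few, and otherwise keep the ordinary ratio.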